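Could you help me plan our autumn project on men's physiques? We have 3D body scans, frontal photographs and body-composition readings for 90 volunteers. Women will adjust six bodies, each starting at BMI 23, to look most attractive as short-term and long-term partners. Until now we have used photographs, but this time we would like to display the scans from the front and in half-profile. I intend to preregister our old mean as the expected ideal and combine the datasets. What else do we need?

Hold off on preregistering that mean, because preferred weight can depend heavily on the display. Young men's faces starting at BMI 22 tend to be set about one and a half units heavier in two-view 3D than in frontal photographs, which removes the apparent wish for slimming. New raters or new prototype faces make little difference. The evidence is narrow and concerns faces, so you must measure the offset for bodies yourself.

1. Make format a within-rater factor. Have each woman adjust the same six men as photographs and as scans, in randomized blocks. This is the most valuable change you can make.

2. Build separate fat and muscle sliders, since either tissue raises BMI. Rank your volunteers on each component, controlling for age, height and the other component, and average about ten at each end. Apply new shape = original + (desired BMI change / prototype BMI gap) × (high prototype − low prototype). Try fifteen steps from 19 to 27.

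3. Subtract each woman's photograph mean from her scan mean. Average these differences and give a confidence interval. Base later predictions for scans on scan data, even when the raters change.

4. Compare each format with 23 before combining anything. Otherwise, the photographs alone could drag the overall mean down and suggest that women generally want leaner men.

5. Calculate short-term minus long-term settings within each format, and test the interaction with format. A contrast can hold steady while the absolute settings move.

6. If a mean lands near 23, look at the individual trials, because indifferent responses also average to the midpoint. Confirm that women can see the changes, or shift the range and see whether their choices stay put.

Label every optimum with its format, since neither is known to match real-life taste better. To separate the extra viewpoint from the rendering, add a block of front-only scans.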